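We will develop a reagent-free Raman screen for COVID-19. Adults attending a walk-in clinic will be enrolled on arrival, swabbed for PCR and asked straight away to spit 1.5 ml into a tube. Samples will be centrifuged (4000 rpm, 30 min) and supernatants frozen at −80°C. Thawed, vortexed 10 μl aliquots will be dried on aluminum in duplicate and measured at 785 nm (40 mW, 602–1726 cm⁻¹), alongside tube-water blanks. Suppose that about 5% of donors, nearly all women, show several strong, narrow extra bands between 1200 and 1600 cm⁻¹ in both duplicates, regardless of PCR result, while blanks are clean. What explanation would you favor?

Raman spectra of dried saliva are dominated by fairly weak protein bands. Conjugated pigments scatter much more strongly, so traces can add sharp peaks at 1200–1600 cm⁻¹. Spitting carries saliva across the lips, and low-speed centrifugation can leave fine pigment and oily droplets in the supernatant.

I would therefore favor lipstick or tinted balm. Agreement between duplicates places the source in the sample, clean blanks argue against the tubes or substrate, and the excess of women, regardless of PCR result, fits cosmetics worn on arrival. Confirm this by comparing spectra of those donors' lip products. Flag affected samples before training, and have future donors remove lip products and rinse, then wait before collection.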